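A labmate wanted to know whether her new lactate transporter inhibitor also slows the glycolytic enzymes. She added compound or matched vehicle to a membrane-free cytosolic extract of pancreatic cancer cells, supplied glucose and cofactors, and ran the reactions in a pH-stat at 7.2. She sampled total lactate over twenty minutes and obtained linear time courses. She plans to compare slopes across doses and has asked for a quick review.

Her plan is sound. Lactate output becomes hard to interpret when intact cells must export it across a membrane. There, internal lactate can build up and offset partial inhibition, or a small fall in intracellular pH can slow glycolysis and resemble an export limit. Such experiments need sustained flux compared with measured permeability while intracellular pH is tracked.

This extract has no membrane, so there is no export step or permeability to measure. The enzymes sit directly in a solution held at pH 7.2, and total lactate reports production.

She should go ahead and fit each slope, divide it by the vehicle slope from the same extract, and plot relative rate against concentration, using independent extracts as replicates. The usual lactate standard spiked with compound will reveal any assay interference. A reproducible decline would indicate that the compound slows the pathway independently of transport.

Any later claim about living cells needs its own check, because results there are mixed. Pancreatic lines can compensate, breast cancer and osteosarcoma lines may keep a lower output, and mouse T-cell glycolysis is sensitive to lactate itself.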